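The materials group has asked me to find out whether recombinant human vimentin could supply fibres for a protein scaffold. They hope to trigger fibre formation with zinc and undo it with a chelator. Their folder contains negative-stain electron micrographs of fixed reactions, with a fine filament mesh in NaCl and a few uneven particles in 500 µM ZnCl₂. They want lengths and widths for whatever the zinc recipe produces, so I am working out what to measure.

These pictures come from touching a drop to a grid, blotting, washing and staining, so they show only what survives that handling. Zinc can gather vimentin into thick bundles that barely turn up there, presumably because they are not retained. Measuring these particles could mean measuring leftovers.

I will make the fibres directly on glass and leave them unwashed. That means stirring 5 µL of 1 mM ZnCl₂ into 5 µL of 10 µM protein, covering it, and keeping it moist for 15 minutes. I will take dimensions from wide differential interference contrast views, then verify protein content by confocal imaging of a 1:4 mixture of FITC-labelled and unlabelled vimentin. The best evidence concerns hamster protein at 2.5 mM zinc, so I will include that concentration, plus protein-free and salt-free blanks.

For reversal, I will give the 500 µM reaction 1 mM TPEN for half an hour and look for disorganization. The NaCl mesh still needs TEM. My report must mention that the glass and my mixing may influence bundle dimensions.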